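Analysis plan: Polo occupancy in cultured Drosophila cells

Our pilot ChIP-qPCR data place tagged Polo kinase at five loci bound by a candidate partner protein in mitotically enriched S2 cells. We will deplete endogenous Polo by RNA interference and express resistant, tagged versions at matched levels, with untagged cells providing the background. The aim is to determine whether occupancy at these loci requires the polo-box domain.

A polo-box lacking its phosphate pincer can still dock in cells. Yeast Cdc5 mutated this way retains upwards of half its cohesin-site signal, while alleles altering the peptide-binding cleft retain almost none. Our primary test will therefore use a cleft allele modeled on Cdc5 W517F/V518A/L530A. Because that precedent involves only one kinase and partner, we will assay a pincer allele alongside it.

For each locus, we will report (mutant − untagged)/(wild type − untagged) using ChIP/input. Signal remaining in the pincer mutant alone will not count as evidence of polo-box independence.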